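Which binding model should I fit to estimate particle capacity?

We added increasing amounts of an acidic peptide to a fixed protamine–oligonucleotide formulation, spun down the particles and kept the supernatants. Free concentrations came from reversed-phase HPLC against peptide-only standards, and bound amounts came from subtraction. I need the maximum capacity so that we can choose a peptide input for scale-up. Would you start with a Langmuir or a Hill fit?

Check the concentrations before fitting either, because both axes depend on them. Acidic peptide can partly elute one injection late, especially from protamine-free standards, and a harsher gradient may not help. That can exaggerate free peptide and shrink your fitted capacity. Rerun the standards and separated supernatants with an extra 75 µg/mL protamine in each, confirming clear solutions and resolved peaks. This fix is not widely tested, so follow your strongest spiked standard with a protamine-only blank and increase the spike if peptide appears. Then try Langmuir and inspect the residuals.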